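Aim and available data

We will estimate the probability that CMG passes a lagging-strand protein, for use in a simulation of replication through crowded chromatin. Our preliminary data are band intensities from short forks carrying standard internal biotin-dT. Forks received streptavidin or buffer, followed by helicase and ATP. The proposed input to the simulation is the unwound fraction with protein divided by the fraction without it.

These intensities are generated by helicases that must load before they travel. Prebound protein apparently impedes that first step and could halve our estimate. We will therefore derive the parameter from new reactions ordered as CMG with ATPγS, then roadblock, then ATP with free biotin. The original order will serve only as a loading diagnostic.

Unaided streptavidin loss, which affects duplex biotin-dT while sparing single strands, could bias the estimate upward. We will use traptavidin and accept data only if helicase-free duplexes keep it through a biotin challenge matching the assay's time and temperature.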